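Sequencing the gene parC is meant to help predict whether fluoroquinolones will inhibit the cattle bacterium Mycoplasma bovirhinis. But primers designed from the reference strain miss a divergent second version, which often carries the telling mutation. The isolate then looks normal. A test reports only on the versions that it can recognise.

**Exercise**

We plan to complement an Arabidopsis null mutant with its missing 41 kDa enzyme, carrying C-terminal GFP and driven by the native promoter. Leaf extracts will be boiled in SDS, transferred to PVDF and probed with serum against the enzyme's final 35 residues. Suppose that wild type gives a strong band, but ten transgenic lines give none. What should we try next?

**Solution**

The positive control and the samples contain different forms of the target. Since recognition depends on a small local feature, one form can give a strong signal while another gives nothing. Wild-type enzyme is our reference strain, the serum our primers, and the fusion potentially the overlooked gene. Changing promoters now could mean discarding ten good lines.

Serum against an entire short C-terminal tail can fail completely when a tag is joined there, although the protein is denatured and retains every residue. Loss of the free carboxyl group is a possible reason. The evidence is thin, so for this enzyme it is a suspicion to test.

Blot the same extracts with anti-GFP or an antibody against a distant region, including wild type and the null mutant. Look for a specific band near 68 kDa. If it appears, the serum is blind to the fusion, and the lines should be screened with the other antibody. If neither antibody finds it, record expression as unconfirmed.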